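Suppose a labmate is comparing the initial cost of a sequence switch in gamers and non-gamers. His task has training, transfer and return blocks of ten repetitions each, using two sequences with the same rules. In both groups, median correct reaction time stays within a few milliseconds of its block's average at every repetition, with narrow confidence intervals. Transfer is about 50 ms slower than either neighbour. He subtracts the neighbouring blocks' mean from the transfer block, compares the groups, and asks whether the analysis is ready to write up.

Most people would start with exactly this whole-block subtraction, and here it is the right choice.

It can mislead when participants recover during a block. Anticipatory gaze can start shifting towards a new sequence within two or three repetitions, and shift back similarly when the old one returns. If reaction times recover too, the later transfer trials dilute the initial cost, and slow early return trials inflate the baseline. That is a particular concern when groups adapt at different rates.

His repetition-level figures settle the matter. Both groups are as slow at the end of transfer as at its beginning, and the return block is level from its first repetition. The narrow intervals show that noise isn't concealing a meaningful slope. There is no recovery for the averages to hide.

Scoring only the first two repetitions would discard four fifths of the trials and estimate the same cost less precisely. He should keep the whole-block group comparison, mention that the curves were flat, and write it up.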